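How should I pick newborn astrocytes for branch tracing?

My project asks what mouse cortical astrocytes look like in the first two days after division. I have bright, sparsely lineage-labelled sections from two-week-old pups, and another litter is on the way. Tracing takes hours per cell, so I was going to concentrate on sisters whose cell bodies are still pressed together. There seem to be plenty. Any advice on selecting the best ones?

Accepted answer: Select by birth label. Give the next litter EdU 24 or 48 hours before fixation and trace EdU-positive sisters, whatever their spacing. They may be scarce at two weeks, so consider younger pups.

Touching sisters are plentiful because separation slows as the cortex develops. They account for around a fifth of labelled astrocytes from day 4 to day 21, while division all but stops, so your selection would probably include many older cells. Their persistence is inferred from fixed tissue, so check how many of your touching pairs carry EdU.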